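Can leaving out an antibody show that its staining is specific? In older mouse marrow cultures, mast cells bind antibodies indiscriminately and get counted as other lineages. An unstained channel cannot reveal this, whereas a matched irrelevant antibody can. Specificity is tested by replacing an agent with something comparable.

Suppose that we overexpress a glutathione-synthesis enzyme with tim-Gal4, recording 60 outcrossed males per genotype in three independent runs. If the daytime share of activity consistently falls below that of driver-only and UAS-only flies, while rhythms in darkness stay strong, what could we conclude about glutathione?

These controls work by omission, and so leave the common effects of a class of agents mixed with those of one member. The parents correspond to the unstained channel, and the response to extra protein to indiscriminate binding. Glutathione could be awarded a role it lacks.

Even unrelated proteins under tim-Gal4 can redistribute daily activity without disturbing period or rhythm strength. The shift's specificity therefore remains open. Repeat the recording with matched lacZ and luciferase crosses and every parental line, requiring the enzyme to differ from both proteins and its own parents. Unlike staining, this claim also concerns catalysis, so before invoking glutathione, require a difference from a catalytic mutant at comparable protein levels.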